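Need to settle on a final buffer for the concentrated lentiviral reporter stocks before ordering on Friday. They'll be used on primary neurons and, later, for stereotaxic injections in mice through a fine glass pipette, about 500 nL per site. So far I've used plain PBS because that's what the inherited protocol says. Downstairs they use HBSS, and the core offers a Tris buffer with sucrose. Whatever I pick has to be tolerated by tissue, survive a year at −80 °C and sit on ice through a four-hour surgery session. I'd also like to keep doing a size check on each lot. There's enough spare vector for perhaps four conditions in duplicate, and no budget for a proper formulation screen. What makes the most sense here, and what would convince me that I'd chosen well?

I'd choose the core's Tris with sucrose, since sucrose protects vector during freezing, whereas PBS can acidify. Confirm that it is near isotonic and about pH 7.3 at 37 °C. HBSS is the fallback if neurons tolerate it poorly.

1. Freeze single-use aliquots in Tris-sucrose and PBS, titering each before freezing.
2. Test both freshly thawed and after four hours on ice, giving four conditions in duplicate.
3. Check size by DLS, entering the diluted sample's viscosity. Without serum proteins, VSV-G vector can cluster at 400 to 500 nm in PBS yet remain active. Tris-sucrose may differ, so compare each with its own prefreeze size.
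4. Try buffer alone on neurons, and pass leftover vector through your pipette.

I'd be convinced by roughly 70% or better titer recovery, stable size, healthy neurons and no clogging. Duplicates reveal only large differences, so keep Tris-sucrose in a tie. Pilot the injections, and retiter at six and twelve months.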